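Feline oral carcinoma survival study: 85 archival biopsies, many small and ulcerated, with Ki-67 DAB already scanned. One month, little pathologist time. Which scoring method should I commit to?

I would commit to a QuPath labelling index (percentage of tumour nuclei positive) across all viable tumour, with regions checked by your pathologist. Small biopsies make hotspots unreliable, especially beside ulcers.

1. In week one, agree the rules. Exclude ulcer beds, necrosis, crush, keratin pearls, dense inflammation and non-neoplastic epithelium. Aim for at least 500 tumour cells per case, and flag smaller samples for a sensitivity analysis.
2. Tune positive cell detection on about ten varied slides, using optical density sum and one nuclear DAB threshold, starting near 0.2. Include inflamed slides, since neutrophils can stain weakly and nonspecifically and be counted as positive. If yours are, classify them out or raise the threshold, checking that labelled tumour nuclei still count. Lock the settings.
3. In week two, outline tumour blind to outcome, adding a cell classifier where stroma intermingles. Spend the pathologist's time reviewing overlays.
4. In week three, count 15 to 20 cases manually and check agreement with a Bland-Altman plot.
5. In week four, fit a Cox model with Ki-67 as a continuous variable, adjusting for stage and treatment if deaths allow. Searching for the best cutoff exaggerates the effect.

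If detection fails validation, count 500 cells manually across systematically spaced fields, allowing roughly 15 minutes per case. Add a hotspot score only if you need comparison with studies that used one.

Plot the index against block age early, because antigen loss in older material can masquerade as low proliferation.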